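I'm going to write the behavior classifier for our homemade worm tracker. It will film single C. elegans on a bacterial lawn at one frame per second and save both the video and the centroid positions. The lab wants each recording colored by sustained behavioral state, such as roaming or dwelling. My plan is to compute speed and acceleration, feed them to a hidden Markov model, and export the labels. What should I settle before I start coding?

The emission distribution matters most. Going by bench experience, the default Gaussians will give me states lasting only seconds on these tracks. I'll use Student's t with three degrees of freedom, which gives bouts of a minute or two. While fitting, I'll pool the covariance across states and fix the switching probability near 1/86,400 per frame, as a penalty on switching. Then I'll fit Gaussians with identical settings and watch the video at the switches. If those mark real brief behaviors, I'll adjust the penalty or add states. If only the Gaussians fragment, and not at real behaviors, I'll export the t labels.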